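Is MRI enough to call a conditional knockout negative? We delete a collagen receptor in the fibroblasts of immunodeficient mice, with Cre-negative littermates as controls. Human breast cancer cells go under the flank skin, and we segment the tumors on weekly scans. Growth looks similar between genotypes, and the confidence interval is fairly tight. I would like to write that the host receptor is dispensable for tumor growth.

Your interval supports a narrower sentence: "Deletion had no detectable effect on subcutaneous tumor size at this dose over this period."

Tumors meet different stroma in different places, and better imaging cannot make up for that. Losing host integrin α11, for example, can slow a breast line in the mammary fat pad without detectably changing it under the skin. Moving everything to the fat pad has its own risk, because differences among Rag1-null strains can show with that same line only subcutaneously. These patterns rest on little evidence, so test your receptor at both sites.

1. Pilot both sites to choose group sizes and a comparison day before necrosis develops.
2. Randomize mice within each genotype to flank or fourth fat pad, and run all groups concurrently. Match sex, age, cell preparation and dose.
3. Model log MRI volume on genotype, site, time and their interactions, with a random effect for mouse.
4. Test the genotype-by-site interaction itself, since significance at just one site does not show that the effects differ.
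5. Report each site's genotype ratio with its confidence interval.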